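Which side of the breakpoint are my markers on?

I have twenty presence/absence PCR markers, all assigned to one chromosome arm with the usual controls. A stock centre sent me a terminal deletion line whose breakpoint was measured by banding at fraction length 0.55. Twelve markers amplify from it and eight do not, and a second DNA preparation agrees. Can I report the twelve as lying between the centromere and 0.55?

Best answer: Not yet. A broken chromosome can carry a reattached distal fragment too small for banding to reveal, and its markers will amplify in every preparation. Add at least two independent lines with more distal breakpoints, one just beyond 0.55. Call a marker proximal only if your line and these lines all retain it. If yours retains it but less deleted lines lack it, retest, suspect a fragment, and place it using the others. Let the marker patterns establish each line's content and the breakpoint order, since published fraction lengths can misrepresent both.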